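How weak must an interaction be before you can ignore it? That depends on the dose. People studying transport vesicles routinely work in concentrated acetate, which can sit in the pocket where a coat protein grips its cargo. It possibly lowers cargo capture before any inhibitor is added. Whenever the medium contains a great deal of something, the baseline itself may depend on it.

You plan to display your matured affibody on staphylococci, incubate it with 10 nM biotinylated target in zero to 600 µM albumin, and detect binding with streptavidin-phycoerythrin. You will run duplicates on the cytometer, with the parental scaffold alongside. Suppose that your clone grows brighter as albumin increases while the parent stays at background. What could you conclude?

Your medium also changes greatly across that series. Albumin is your acetate, and target capture your cargo loading, though I claim no common mechanism. In this assay the shift can be upward, even for unrelated binders, perhaps because of crowding or because less target sticks to the tube. You might announce improved affinity when albumin is actually competing a little.

The flat parent offers no protection, since the rise requires target binding. Please add an unrelated protein that binds your target but not albumin, at every albumin concentration. If it rises in step with your clone, write "retained target binding". If your clone lags at similar target occupancy, suspect partial competition. Before claiming any affinity change, obtain independent kinetics, or titrate target with and without albumin and fit the plateaus separately.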